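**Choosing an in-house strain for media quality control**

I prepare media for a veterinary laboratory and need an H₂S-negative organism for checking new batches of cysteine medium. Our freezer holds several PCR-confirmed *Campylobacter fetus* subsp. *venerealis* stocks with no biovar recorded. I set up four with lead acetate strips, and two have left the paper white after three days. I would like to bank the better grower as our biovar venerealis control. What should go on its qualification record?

Qualify it with a five-day strip reading and an L-cysteine transporter PCR before you bank it. Three days leaves about one in five intermedius strains looking negative, so your intended control could be a slow H₂S producer.

Give both candidates two more days, sealed and alongside an uninoculated tube, and reject any that darkens its paper. That catches most slow strains, but a few stay white. Run the PCR on whichever remains, accepting a 310 bp product as biovar venerealis. A 714 bp product indicates intermedius, however clean the paper looks.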